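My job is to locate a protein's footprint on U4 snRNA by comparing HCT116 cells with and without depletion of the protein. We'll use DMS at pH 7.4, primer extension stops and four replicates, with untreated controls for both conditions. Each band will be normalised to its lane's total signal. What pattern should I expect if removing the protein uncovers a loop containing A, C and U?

Depletion might lower the RNA's abundance, but normalising within lanes takes care of that.

What's harder is that I'm forecasting a chemical response from the letters of a cell-made molecule. One letter can cover two chemical forms, and if they react differently, simply uncovering the more reactive form can look like a change of shape.

I expect the loop's A and C bands to strengthen. A U band might appear too, if that position is pseudouridine, which DMS seems to attack more readily. Masking it would cost me part of the footprint, while calling it refolding would overstate the result.

I'll therefore keep reproducible U and G bands in the comparison, using the conventional 1.5-fold change averaged over the replicates, which won't prove direct contact. Reactive uridines go down as candidate pseudouridines. That reading is thinly supported and results differ among labs, so I'll check DMS-free RNA from both conditions with CMCT, followed by alkaline reversal, beside controls lacking CMCT. A site that is CMCT-positive in both, but DMS-reactive only after depletion, is probably a pseudouridine that has lost its cover.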